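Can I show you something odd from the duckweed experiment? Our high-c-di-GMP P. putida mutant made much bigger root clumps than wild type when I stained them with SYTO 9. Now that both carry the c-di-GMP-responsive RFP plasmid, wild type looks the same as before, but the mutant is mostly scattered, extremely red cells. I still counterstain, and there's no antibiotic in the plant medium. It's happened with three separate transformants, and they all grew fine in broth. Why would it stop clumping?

My best bet is the reporter, though the mechanism is uncertain. High c-di-GMP drives RFP expression hardest in the mutant, which may be affordable in broth but limit growth and matrix production on roots. Alternatively, the sensor may soak up c-di-GMP or a regulator such as FleQ that's needed for adhesion.

Compare these on roots using SYTO 9:

- Run the plasmid-free mutant to confirm that your stock still clumps.
- Include empty vector, since lost clumping there implicates the backbone.
- Try the sensor with RFP deleted. Restored clumps point to expression burden, while continued scattering suggests sequestration.

A single-copy mini-Tn7 reporter may help either way, with a weaker ribosome binding site if it's still very bright. Check any remaining clumps for red, since dark ones suggest plasmid loss.

Measure clumps in plasmid-free strains on separate plants. Trust RFP on roots only where clump size, number and compactness match that strain's plasmid-free version, because otherwise you're measuring cells the sensor has altered. Until then, report the mutant's readings from broth and plant medium as indirect evidence.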